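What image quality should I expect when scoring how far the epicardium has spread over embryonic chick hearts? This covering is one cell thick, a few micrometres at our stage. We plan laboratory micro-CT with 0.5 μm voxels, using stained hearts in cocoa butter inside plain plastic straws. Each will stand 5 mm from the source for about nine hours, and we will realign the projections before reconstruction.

Voxel size would be most people's first doubt, but you will have several voxels across the layer. Those voxels are useful only if a frail structure keeps its form throughout a long, close exposure. Where an instrument steadily sheds heat onto a sample, the thinnest parts are liable to move, and realignment corrects only movement of the whole.

Expect a recognisable heart wall, then, but possibly a weak, fuzzy or collapsed epicardium, with radiant heating probably responsible. Covered regions could be scored as bare, so spreading would seem less advanced than it is. The background should be pleasantly flat, since cocoa butter's crystals don't show at this scale.

To improve your chances, shield each straw with reflective Mylar, which rejects radiant heat while stopping few X-rays. Begin with a few snug layers across the heart's position, attached above and below the imaged area. Check clearance over one rotation, equilibrate, and look for movement between matching projections several minutes apart. I can't promise how much you will gain, as the evidence is limited, so section a heart after its shielded scan and confirm where the epicardium ends.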